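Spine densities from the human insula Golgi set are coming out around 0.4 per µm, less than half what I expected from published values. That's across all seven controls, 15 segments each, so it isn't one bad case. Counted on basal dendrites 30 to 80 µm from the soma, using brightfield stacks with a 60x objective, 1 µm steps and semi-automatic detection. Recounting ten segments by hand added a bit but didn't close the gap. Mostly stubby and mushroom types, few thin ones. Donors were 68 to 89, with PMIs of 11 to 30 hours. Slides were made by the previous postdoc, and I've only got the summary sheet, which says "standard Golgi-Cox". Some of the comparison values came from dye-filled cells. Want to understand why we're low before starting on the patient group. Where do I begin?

Begin with the comparison values, because 0.4 per µm is plausible for Golgi in elderly human cortex. Brightfield misses spines above and below the opaque shaft, so dye-filled cells counted in 3D often give two or more times the density. Compare only with human Golgi studies of similar age and dendritic position, checking whether they corrected for hidden spines. That may remove most of the gap.

Next comes sampling. Human basal dendrites have few spines near the soma, and density is often still rising at 30 to 80 µm. Your 1 µm steps can also lose thin spines, which recounting the same stacks cannot recover. To separate these, reimage about ten segments with a 100x oil objective at 0.2 to 0.3 µm steps, with the condenser properly aligned, then count at 80 to 150 µm on the same dendrites. A gain on the original segments points to imaging, and a further gain distally points to position. Adopt whichever change helps, and keep checking the detection by hand.

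The tissue may contribute too. Thin spines decline with age, and postmortem delay can degrade them. Plot donor means against both, although seven cases will reveal only strong trends. Beaded shafts suggest deterioration, while abruptly ending branches within the section or patchy filling suggest incomplete impregnation. Exclude such cells by written criteria.

Ask the previous postdoc, or check the notebooks and brain bank records, for whether the tissue was fresh, frozen or formalin fixed, and how long and at what temperature it was impregnated. Prior fixation or freezing can weaken spine staining, and you need to know whether the patient tissue was treated alike. If it was frozen unfixed, it may have lost spines to autolysis during staining at room temperature or above. The effect in cortex is uncertain, so in that case compare a spare 3 mm slab impregnated for 30 days in an ice-water bath with a neighbour at room temperature.

If the dendrites look well filled and the counts match comparable Golgi work, go ahead, reporting visible spine density and counting both groups blind and interleaved. If staining is poor or the preparation can't be matched, stain new control and patient blocks together. Should thin spines be central to your question, use dye filling in suitably fixed tissue.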